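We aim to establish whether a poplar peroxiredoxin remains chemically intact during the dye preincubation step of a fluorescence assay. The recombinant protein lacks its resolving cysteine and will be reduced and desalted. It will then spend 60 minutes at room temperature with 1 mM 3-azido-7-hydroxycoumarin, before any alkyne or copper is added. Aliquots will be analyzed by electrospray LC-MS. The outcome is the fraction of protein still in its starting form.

Spectra from this kind of incubation arise from whatever the thiol does in the tube, followed by any breakdown in the ion source. A reactive cysteine can attack a millimolar aryl-type azide within the hour, releasing nitrogen and forming a sulfenamide. We therefore cannot assume that the dye is idle until the click reagents arrive.

Deconvolution will span 100 Da below to 500 Da above the reduced protein. We will integrate the parent, the sulfenamide at 203.15 − 28.01 = +175.14 Da, and a sulfur-loss species at −32.06 Da. The last must be distinguished from dehydroalanine at −34.08 Da.

The intact fraction will be estimated as parent intensity divided by the summed intensity of all protein forms. Omitting the lighter species would inflate it.

We will attribute the new peaks to the thiol only if they are absent from vehicle-only and thiol-blocked samples. A shift from −32 Da toward the adduct under softer source conditions will suggest fragmentation. Published support is too limited to predict yields for this pair, so we will also sample at 0, 15 and 30 minutes.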